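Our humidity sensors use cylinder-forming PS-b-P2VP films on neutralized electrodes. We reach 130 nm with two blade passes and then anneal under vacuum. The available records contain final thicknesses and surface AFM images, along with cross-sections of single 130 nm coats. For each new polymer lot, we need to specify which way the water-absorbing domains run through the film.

1. Measure thickness after each pass. Roughly additive values suggest that the first coat survives, while substantial dissolution should weaken any layering effect.
2. Anneal and section a film as thin as one pass, and base your prediction on it. Surviving layers can apparently order before their boundary heals and retain that orientation, so the thick reference may mislead. If the thin film is vertical, provisionally expect two vertical arrays that align and fuse.
3. Compare double and single 130 nm coats quenched below the glass transition after about 5, 60, 300 and 1200 seconds, and after your full anneal. Lasting differences suggest trapped structures, whereas disappearing ones are transient.
4. Image cross-sections using a stain or infiltration suited to P2VP. AFM cannot show whether the layers connect, and a buried boundary may favor horizontal domains. A missing seam does not rule out an effect.
5. Specify orientation from the two-pass sections, and record the number of coats. This reasoning rests on qualitative evidence from PS-b-PMMA, so it remains a hypothesis for P2VP until these checks are done.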